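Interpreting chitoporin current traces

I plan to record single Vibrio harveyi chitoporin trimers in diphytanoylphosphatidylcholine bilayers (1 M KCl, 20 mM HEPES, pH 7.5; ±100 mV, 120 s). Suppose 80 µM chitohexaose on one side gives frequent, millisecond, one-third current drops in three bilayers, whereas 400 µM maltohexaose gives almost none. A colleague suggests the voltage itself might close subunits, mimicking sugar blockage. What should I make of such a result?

Steps of one-third tell me that one subunit of the trimer stops conducting, but they don't tell me why, since either a bound sugar or a voltage-closed pore could produce them. So I imagine having wrongly concluded that chitohexaose blocks the channel, and ask what could have slipped past the controls.

My first candidate is the colleague's. Porins do gate, but typically at higher voltages, often around 150 mV or more, and their closures tend to last much longer than milliseconds. Some brief flickering at 100 mV is possible. To explain this result, though, it would have to be frequent with chitohexaose and nearly absent with maltohexaose, at the same voltage and in the same salt. The maltohexaose traces already show how much closing the voltage causes, and it is almost none.

What that comparison can't see is a difference between individual channels, if the two sugars were tested on separate insertions. I could have caught restless trimers for one sugar and quiet ones for the other. That would have to happen in all three bilayers, which seems unlikely, and a short recording of each trimer before adding sugar would expose it.

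Could chitohexaose instead promote voltage gating without entering the pore? I can't strictly exclude that, but it would still be a sugar-specific interaction. Occupation of the pore is much simpler for a channel whose job is to take up chitin fragments.

I would therefore read the result as selective, reversible blockage of individual subunits by chitohexaose, with little detectable blockage by maltohexaose even at five times the concentration. Voltage gating is a small background here. I would analyse event rates and dwell times separately for each polarity, expecting the rate per open subunit to rise with concentration while dwell time stays roughly constant. The traces would support binding in the pore, although they would not alone prove that the sugar passes through.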